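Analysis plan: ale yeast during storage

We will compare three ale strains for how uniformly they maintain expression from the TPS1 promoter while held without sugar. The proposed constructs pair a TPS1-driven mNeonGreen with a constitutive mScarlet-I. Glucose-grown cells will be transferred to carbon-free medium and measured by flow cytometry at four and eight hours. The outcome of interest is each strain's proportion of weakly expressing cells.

We will change the TPS1 reporter to mScarlet-I, verify its heat-shock response, and analyze red height divided by forward-scatter height, omitting clumps and budding cells. The proposed color ratio could miscount weak expressers: starvation sharply acidifies part of a yeast population, suppressing mNeonGreen far more than mScarlet-I despite their nominally similar pKa values.

How much these ale strains acidify is uncertain, so constitutive controls of both colors will undergo identical storage. We will report proportions only where control red correlates with scatter and remains single-peaked after normalization.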